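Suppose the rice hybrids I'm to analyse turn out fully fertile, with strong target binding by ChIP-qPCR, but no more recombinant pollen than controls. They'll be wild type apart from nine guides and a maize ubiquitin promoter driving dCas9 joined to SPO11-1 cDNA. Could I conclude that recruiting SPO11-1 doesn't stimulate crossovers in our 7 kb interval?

I'd be resting a negative claim on an abridged gene whose activity nothing tests. Dropping introns can disable a transgene, and a native copy hides the failure.

Here binding would vouch only for dCas9, and fertility only for the plant's own SPO11-1. The cDNA fusion can lack rescuing activity in rice, conceivably because it needs other isoforms or intron-driven expression. I might reject targeting without ever having delivered a working enzyme.

Since labs' results conflict, I need my own evidence. I'll rebuild with genomic SPO11-1 and require intact anther protein and restored seed set in homozygous spo11-1 mutants, with dCas9 alone as the negative control. I'll also type mixed parental pollen in the same run. False calls can match real recombinants in number and pull the ratio toward one, so I'll subtract them from test and control before interpreting a flat result.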